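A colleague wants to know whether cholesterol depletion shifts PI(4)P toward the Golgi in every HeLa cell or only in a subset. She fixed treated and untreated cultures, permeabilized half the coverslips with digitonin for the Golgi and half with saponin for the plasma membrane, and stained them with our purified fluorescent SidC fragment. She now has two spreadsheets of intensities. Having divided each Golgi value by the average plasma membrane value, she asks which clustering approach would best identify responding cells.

She should repeat the staining before clustering. Her question needs both pools measured in each cell. Dividing by an average from other coverslips only rescales Golgi intensity, so a cell with more PI(4)P everywhere looks like one whose balance has shifted.

The split was unnecessary. Anti-PI(4)P antibodies need digitonin for the Golgi and saponin for the plasma membrane, but her reagent, recombinant SNAP-P4C, labels both, along with endosomes, in one preparation:

1. Add 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C. Leave for 20 minutes at room temperature.
2. Rinse twice, then quench for 20 minutes with 50 mM ammonium chloride in PBS.
3. Move onto ice and wash with cold buffer containing 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2.
4. Stain on ice for 45–60 minutes in that buffer with 5% BSA, 0.5% saponin and 500 nM probe.
5. Wash three times in cold buffer.
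6. Post-fix in 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench, rinse and mount.

She should include markers for all three compartments and draw masks from them. For each cell, she can then divide background-subtracted mean Golgi intensity by that same cell's background-subtracted mean plasma membrane intensity.

The evidence for simultaneous detection is mostly qualitative, and equal detection efficiency across compartments is unproven, so this is a relative index that needs checking. She should give separate cultures 100 nM inhibitor for 30 minutes. GSK-A1 should raise the index by depleting plasma membrane signal, PI4KIIIβ-IN-10 should lower it by depleting Golgi signal, and PI-273 should reduce endosomal and some Golgi signal. Imaging weak GFP-P4C expressers live and again after staining will check preservation. If those controls behave, she can look for a responding subset in the per-cell values.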